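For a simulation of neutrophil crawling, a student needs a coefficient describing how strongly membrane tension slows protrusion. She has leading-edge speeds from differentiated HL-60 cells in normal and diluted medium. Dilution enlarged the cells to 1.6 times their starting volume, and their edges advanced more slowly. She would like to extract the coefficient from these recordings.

Most people would convert swelling into stretch, assign a tension increase, and divide the speed change by it. Following where the area comes from shows why that can fail.

A sphere's area scales as V^(2/3), so this swelling demands about 37% more surface. Neutrophils store roughly 100% extra. If folds supply it at nearly constant tension, as they apparently can, the expected tension change is about zero, even from a low baseline.

The denominator therefore needs its own measurement. A tether of radius r and bending rigidity κ costs πκ/r + 2πrT per unit length. Minimizing over r gives the force F = 2π√(2κT). Hence the change in apparent tension, including cortical adhesion, is

ΔT = (F_after² − F_before²)/(8π²κ).

Measure both forces in each cell, timed to match the movies, with an isotonic sham. Published responses vary, making this check essential. If the confidence interval for ΔT includes zero, Δspeed/ΔT gives no reliable coefficient. Shape or osmotic effects could explain the slowing, so first find a perturbation that measurably changes tension.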